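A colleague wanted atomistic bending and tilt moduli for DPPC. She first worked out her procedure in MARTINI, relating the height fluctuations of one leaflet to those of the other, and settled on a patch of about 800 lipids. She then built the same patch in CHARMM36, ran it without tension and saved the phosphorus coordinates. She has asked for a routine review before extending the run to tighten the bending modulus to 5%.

The extension should wait, because the patch needs to be wider. Leaflets stop moving together beyond a wavevector qd that depends on the force field: about 1.1 nm⁻¹ in MARTINI DPPC, but 0.82 in CHARMM36. Fitting is restricted to q < 0.9qd. A square box of side L offers q = (2π/L)√(i² + j²) for integers i and j, so her 16 nm patch has just two eligible magnitudes. They cannot determine two moduli plus qd, however precisely they are measured.

She should move to at least 1,800 lipids, about 24 nm across, and expect microsecond-scale sampling for the slowest modes. From the leaflets' Fourier amplitudes, she should form C(q) = Re⟨h₊(q)h₋(q)*⟩ and fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with κ, κθ and qd free. Differences between equal-magnitude wavevectors and between fitting ranges will indicate the error.

This recommended size rests on limited evidence. She can check it by confirming that at least four magnitudes lie below 0.9 times her own fitted qd.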